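Someone sizing a purified gene delivery vector by light scattering naturally assumes that the particles float singly. Yet they can stick together in plain buffer, probably through surface sugars, and the instrument reports each clump as one oversized particle.

Analysts who cluster neurons' responses to count the task variables encoded can also be misled. The best-scoring solution tends to contain too few, probably in part because related clusters merge. The mechanisms differ, but both methods mistake an unresolved group for an individual.

**Exercise**

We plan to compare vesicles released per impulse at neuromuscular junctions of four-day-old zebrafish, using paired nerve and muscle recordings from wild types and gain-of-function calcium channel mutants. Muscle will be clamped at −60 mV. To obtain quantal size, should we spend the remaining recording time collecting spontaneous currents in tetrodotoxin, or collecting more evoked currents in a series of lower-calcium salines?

**Solution**

The first option trusts each detected event to be one unit. If units travel together, the yardstick lengthens and every count made with it shrinks. A spontaneous current could, like the vector clump, contain several, making mutant release look too low.

Choose the second. In comparable fly mutants, tetrodotoxin or calcium removal eliminates giant events but leaves minis enlarged, probably because some are multivesicular. Fish may or may not behave alike. Without tetrodotoxin, titrate calcium for each genotype until roughly four stimuli in five release nothing. If release is independent, about 90% of successes will then be single vesicles. Gather about 100, and use the first peak above failures as quantal size. Confirm that it stays put at still lower calcium.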